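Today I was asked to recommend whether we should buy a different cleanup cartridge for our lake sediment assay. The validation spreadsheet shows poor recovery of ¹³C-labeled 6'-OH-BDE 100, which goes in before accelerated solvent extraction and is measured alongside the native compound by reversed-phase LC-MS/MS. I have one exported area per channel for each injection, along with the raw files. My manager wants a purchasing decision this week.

I cannot blame the cartridge yet. This extraction promotes transformation of both native and labeled compound into an unidentified OH-pentaBDE with slightly shorter retention, so a single-peak export makes conversion look like loss. I'll reopen every injection, standards included, locate the pair by its labeled signals, and add parent and product within each channel, keeping only confirmed, coeluting native peaks. Then I'll recompute recoveries and native/labeled ratios from those sums. Recovery may remain poor, in which case spiking before and after cleanup will show whether the cartridge is responsible.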